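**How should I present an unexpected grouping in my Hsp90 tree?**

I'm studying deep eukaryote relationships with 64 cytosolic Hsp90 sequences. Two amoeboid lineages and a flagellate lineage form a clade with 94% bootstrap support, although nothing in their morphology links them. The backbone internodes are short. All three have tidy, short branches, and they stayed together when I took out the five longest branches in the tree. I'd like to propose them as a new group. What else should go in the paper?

Include a test of whether you could have picked those three lineages just by choosing the least diverged sequences. If their true relatives evolve faster and are pulled toward other fast lineages, yours can end up together through retained ancestral states. Bootstrap support won't reveal this. Nor will one deletion of extremes, since neighbors only about twice as long may be enough.

Start from the full alignment. Run a chi-square test of each sequence's composition against the average, remembering that passing says nothing about rates.

Next, get two rankings that don't depend on your topology. For the first, find columns where all but one or two sequences agree, and total each sequence's unique changes. Two changes in a column count only if clearly independent. For the second, create 100 random sequences as long as your alignment, using its mean amino acid frequencies. Add one at a time, search by parsimony with 20 random addition orders, and note where it lands, including group stems. Such sequences gravitate toward divergent branches.

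Now comes the essential part. Remove everything that attracts 5% or more and run it again, for around four rounds, so that moderately fast lineages become visible. In late rounds chance alone approaches 5%, so go by rank.

Because close relatives mask each other, repeat both measures with just the slowest member of each surviving lineage. Count single unique changes only, and keep a few outsiders to identify conserved columns. Refit likelihood branch lengths to see whether terminals dwarf internodes. Also map known functional differences, such as retained interaction regions.

If function predicts your trio, or it stays slowest, especially with the next slowest lineage as sister, present it as indistinguishable from artifact. Otherwise, propose it provisionally once it passes model and sampling checks.

This approach rests on limited evidence and can't prove a clade false, so seek support from other genes, indels or intron positions either way.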